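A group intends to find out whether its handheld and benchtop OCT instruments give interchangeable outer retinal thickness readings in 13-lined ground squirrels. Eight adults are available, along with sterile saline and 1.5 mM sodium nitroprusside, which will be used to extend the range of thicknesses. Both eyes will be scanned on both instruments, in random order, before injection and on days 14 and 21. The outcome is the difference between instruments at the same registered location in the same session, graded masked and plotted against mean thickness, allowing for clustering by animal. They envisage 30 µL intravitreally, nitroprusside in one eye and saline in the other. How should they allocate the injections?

Each comparison is between two instruments looking at the same spot in the same session, so the injections only have to supply a useful spread of thicknesses. That removes several usual worries about allocation. Squirrels may respond unequally to nitroprusside, and their retinas may vary with season, but both instruments see whatever state results. Even an effect on the fellow eye would not bias their difference, since the saline eye is not being used to estimate toxicity.

Damage may also be patchy within a retina, which would matter if the instruments sampled different places. Registration addresses that, while random scan order keeps corneal drying or drift under anaesthesia from consistently penalising one device. Degenerating layers may be harder to delineate on one instrument, but that is real disagreement, and plotting differences against mean thickness should help expose it. Two eyes and repeated visits are not independent animals, which the clustering already recognises.

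Left and right eyes might not be quite equivalent for a handheld probe, because the operator's angle of approach changes. Putting all the nitroprusside on one side could make a side effect of positioning look like disagreement in thin retinas. Balancing sides removes that at no cost. Treating one eye in every animal also spreads thinned retina across all eight, while leaving each a seeing eye.

As for volume, 30 µL would be impossible in a mouse, but this squirrel has a much larger eye. It is still enough to risk a transient pressure rise or reflux. Variable delivery would only alter lesion severity, and acute pressure changes should be long over by day 14, so this is a matter of ordinary injection care rather than a bias in the comparison.

They should keep the paired design, randomly assigning four animals to nitroprusside in the right eye and four to nitroprusside in the left, with saline in each fellow eye.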